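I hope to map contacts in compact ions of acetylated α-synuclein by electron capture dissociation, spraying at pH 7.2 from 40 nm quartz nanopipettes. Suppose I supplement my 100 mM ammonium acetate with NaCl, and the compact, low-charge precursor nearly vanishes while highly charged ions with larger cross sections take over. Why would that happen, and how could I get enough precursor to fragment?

NaCl expands this disordered protein in solution, and sodium adducts do not set the direction of the shift. Salt probably screens attraction between its oppositely charged ends. It may also change charging or suppress low-charge signals, so the cross sections may not show how much it expands.

Omit NaCl and drop to 20 mM ammonium acetate, since that salt alone can favour extended ions. Run one 100 mM sample alongside, checking precursor mobility and absolute intensity, including adducts. Fragment from the 20 mM solution unless the saltier one provides more compact precursor.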